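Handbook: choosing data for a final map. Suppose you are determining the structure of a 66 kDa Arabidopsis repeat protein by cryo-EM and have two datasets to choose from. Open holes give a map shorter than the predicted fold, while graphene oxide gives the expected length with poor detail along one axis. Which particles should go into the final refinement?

Search both datasets before rejecting either. In human kinesin-binding protein imaged with a phase plate, a short open-hole map conceals an intact minority whose views complement those on graphene oxide. This is unproven for other proteins, so treat these steps as a starting point.

1. Reopen the entire open-hole stack, because earlier cleaning may have rejected whole molecules.
2. Remove the dominant partial classes and repeat 2D classification with more classes. This is the essential step, since abundant partial particles can swamp rare complete ones.
3. Save sharp, full-length classes, however small. The graphene oxide averages show what a complete particle looks like.
4. Check that these classes add scarce views, because repeating existing views will not repair the weak axis.
5. Merge the intact particles from both grids. Accept the map if directional resolution improves and the full length remains clear.
6. If useful particles are too few, collect more untilted images in thin unsupported ice.
7. If views are still lacking, accept some signal loss and record a trial at 30–35° tilt, which can help even below 100 kDa.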